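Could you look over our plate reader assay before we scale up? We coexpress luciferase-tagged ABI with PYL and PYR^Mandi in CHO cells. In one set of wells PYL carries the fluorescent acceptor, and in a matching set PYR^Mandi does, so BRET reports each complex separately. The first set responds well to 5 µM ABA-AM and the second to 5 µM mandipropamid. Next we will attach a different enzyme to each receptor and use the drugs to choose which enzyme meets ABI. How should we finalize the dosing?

Most people would run each drug against its own receptor and pick a concentration on the plateau. Here that favors doses at which selectivity suffers. PYR^Mandi is a modified ABA receptor, and micromolar ABA-AM can still drive some ABI onto it despite competition from PYL. You could end up engaging both enzymes. Mandipropamid should leave PYL alone.

I would proceed as follows.

1. **Cross the treatments.** Give both sets of wells vehicle, 5 µM ABA-AM or 5 µM mandipropamid. Keep all three proteins present at similar levels.
2. **Dilute ABA-AM in both sets.** This is the decisive step. Try 5 µM, 1 µM, 500 nM, 200 nM and 50 nM. Expect unwanted binding to be under roughly a tenth by 200 nM, where PYL should still recruit in about ten minutes.
3. **Scale the readings.** Let B be acceptor emission divided by donor emission. With unlinked and tandem donor–acceptor controls from the same day, calculate (B − B_unlinked)/(B_tandem − B_unlinked). Tag orientation affects BRET, so this is not an absolute bound fraction.
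4. **Examine small responses.** A repeatable increase over vehicle that grows with dose points to weak binding and should not be subtracted as background.
5. **Pick the working doses.** Decide how much of the wrong complex your enzymes allow, then check that enough of the right one remains. Be prepared for ABA-AM to give around half the binding of equally concentrated mandipropamid.
6. **Verify under a microscope.** Anchor the receptors on different organelles and measure fluorescent ABI's overlap with each before and after treatment. If you need a handover, follow 200 nM ABA-AM with 20 µM PANMe, an antagonist that releases ABI, and then 200 nM mandipropamid.

The suggested doses come from a small body of COS-7 imaging, so trust your CHO curves if they differ.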